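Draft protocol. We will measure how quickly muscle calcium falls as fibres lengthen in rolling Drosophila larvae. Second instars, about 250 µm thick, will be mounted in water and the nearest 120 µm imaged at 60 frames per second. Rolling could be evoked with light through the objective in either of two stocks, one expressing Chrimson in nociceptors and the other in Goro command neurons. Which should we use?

Comments. With the first stock, a sensory stimulus arrives from the only side you can see. Whenever an animal orients its response to a stimulus, that arrangement risks presenting the same part of the response on most trials.

Here, the section holds either muscles shortening into the C-bend or muscles relaxing out of it. Larvae happen to roll toward nociceptive input, and about 80% of rolls evoked through the objective show contraction, probably because the nearer nociceptors are driven harder. Most of those movies would contain no decay to fit.

Since the trigger appears to select the visible phase, choose Goro. Activating these downstream neurons gives both views, possibly by bypassing information about stimulus location, though an even split isn't assured.

1. Run a Goro pilot, scoring visible phase separately from rotation direction.
2. Set the number of rolls from the relaxing fraction. If you must use the nociceptor stock, allow about six per usable recording.
3. Report counts before exclusions, and fit decay only in relaxing views.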